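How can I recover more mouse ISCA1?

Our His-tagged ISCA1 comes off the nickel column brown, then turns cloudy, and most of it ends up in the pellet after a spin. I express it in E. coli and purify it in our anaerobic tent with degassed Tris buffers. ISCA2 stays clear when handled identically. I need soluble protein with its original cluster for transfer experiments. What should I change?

Try purifying it cold in air, keeping the tent for transfer assays. Unlike ISCA2, ISCA1 can precipitate anaerobically yet retain nearly all its transferable [2Fe–2S] on the bench. Reports are mixed, so check with one pellet divided between tent and bench, using identical buffers.

Compare UV-visible spectra before anything else, since air can alter cluster type or ligands without unloading the protein. If they disagree, favor the tent. If they agree, use whichever gives more soluble holoprotein. If only bench material survives, confirm its cluster type separately, for instance by whole-cell Mössbauer.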